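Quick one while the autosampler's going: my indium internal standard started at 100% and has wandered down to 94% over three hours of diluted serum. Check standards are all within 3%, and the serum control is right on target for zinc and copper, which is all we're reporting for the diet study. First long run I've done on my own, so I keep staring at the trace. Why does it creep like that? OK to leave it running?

Yes, leave it running. A 6% drop over three hours of serum is normal, and your check standards and serum control show that the correction is working.

The creep usually comes from salts and protein residue gradually depositing on the cones, so slightly fewer ions get through. Pump tubing also relaxes and delivers a little less sample. Zinc and copper are affected much as indium is, so taking the ratio cancels most of it.

Typical internal standard limits are around 80 to 120%, though your method's own take priority. I'd only step in if it nears that limit, drops suddenly or a check standard fails. Make sure there's enough rinse solution and room in the waste bottle, then go and have a break.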